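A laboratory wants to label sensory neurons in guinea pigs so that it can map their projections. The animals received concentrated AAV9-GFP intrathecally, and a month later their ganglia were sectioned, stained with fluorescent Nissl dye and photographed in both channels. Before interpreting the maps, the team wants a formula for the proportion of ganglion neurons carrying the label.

Most people would divide GFP-positive Nissl profiles, P, by all nucleated Nissl neurons, N. But suppose A strongly expressing neurons have lost their Nissl staining, as can happen in mice. They vanish from both counts, lowering the ratio. Restoring them gives 100 × (P + A)/(N + A).

Whether A matters in guinea pigs needs measuring, so search GFP images for unoutlined, nucleated neurons and report both ratios.

Neurons replaced by satellite cell nodules enter no term at all. Therefore, score adjacent hematoxylin and eosin sections blind, and if lesions exist, state that the formula covers survivors only.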